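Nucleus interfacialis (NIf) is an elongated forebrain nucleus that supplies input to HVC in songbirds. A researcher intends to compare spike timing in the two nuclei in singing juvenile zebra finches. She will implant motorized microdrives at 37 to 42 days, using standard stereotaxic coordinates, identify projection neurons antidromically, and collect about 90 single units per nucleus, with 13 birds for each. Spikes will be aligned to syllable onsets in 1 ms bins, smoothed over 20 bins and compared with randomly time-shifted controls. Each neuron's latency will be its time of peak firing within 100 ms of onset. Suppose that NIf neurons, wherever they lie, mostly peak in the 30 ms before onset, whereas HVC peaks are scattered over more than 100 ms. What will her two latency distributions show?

Each neuron contributes one number, the time of its firing peak relative to syllable onset. The two distributions will therefore reflect the underlying timing as long as the sampling is representative and the analysis has enough resolution.

Because NIf is elongated, electrodes aimed at standard coordinates might repeatedly sample one part of it. That would make its distribution artificially narrow only if latency varied with position. Here, NIf neurons mostly peak in the same 30 ms period wherever they lie, so a sample from one part will give essentially the same answer as a sample from the whole nucleus. Antidromic identification also helps to ensure that she is recording the intended projection neurons.

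Smoothing over 20 bins blurs each firing profile by about 20 ms. This can move individual peaks by several milliseconds, but a centred window will not systematically shift roughly symmetrical peaks, and it cannot make a 30 ms cluster resemble a spread of more than 100 ms. The search window extends 100 ms to either side of onset, which comfortably contains the NIf peaks and leaves room to reveal the HVC scatter. The time-shifted controls help to distinguish real onset locking from chance peaks, and about 90 units from 13 birds per nucleus is ample for so large a contrast.

Her NIf latencies will form a narrow cluster, mostly between 30 ms before onset and onset itself, with a few outliers. Her HVC latencies will form a much broader, flatter distribution spanning more than 100 ms, with peaks both before and after onset. The comparison will correctly show that NIf projection neurons fire mainly just before syllables begin, whereas HVC projection neurons fire at a wide range of times around and within them.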